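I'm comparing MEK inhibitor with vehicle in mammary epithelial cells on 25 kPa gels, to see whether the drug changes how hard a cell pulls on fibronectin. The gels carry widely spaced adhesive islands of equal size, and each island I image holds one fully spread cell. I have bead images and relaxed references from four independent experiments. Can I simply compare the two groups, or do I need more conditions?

You can compare them directly. Extra coverage conditions matter in sheets, where control traction can fall at closure and flip a drug's apparent effect. With one cell per island, you have no sheet to close.

Reconstruct all images with the same settings and calculate root mean square traction under each cell. Average by gel, then by experiment. Take ln(treated / vehicle) within each experiment and report the mean with a confidence interval across the four. Describe the result as the drug's effect on isolated cells, which is what you set out to measure.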